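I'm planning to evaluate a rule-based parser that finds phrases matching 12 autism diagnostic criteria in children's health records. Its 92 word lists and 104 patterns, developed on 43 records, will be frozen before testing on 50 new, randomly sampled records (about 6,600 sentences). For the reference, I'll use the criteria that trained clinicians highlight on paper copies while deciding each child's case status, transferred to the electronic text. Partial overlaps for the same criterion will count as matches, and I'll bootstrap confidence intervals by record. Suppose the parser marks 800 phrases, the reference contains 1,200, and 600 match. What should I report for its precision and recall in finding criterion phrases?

The arithmetic gives me 600/800, or 75%, for precision and 600/1,200, or 50%, for recall. Before naming them that, I want to follow how the reference gets made.

The highlighter is meant to mark criterion phrases, but its user is deciding case status. Once a criterion is established, a fifth mention of poor eye contact adds little, and a clinician can reasonably leave it unmarked. The parser marks every mention it recognises. So the highlighting also acts as a filter for useful evidence, and valid but unmarked phrases become false positives. Health records are repetitive, which makes this likely. If just 40 of the 200 unmatched detections are valid, precision is 80%, and if half are, it is about 88%. Those are illustrations, but omissions on that scale are plausible.

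The transfer from paper can also shift boundaries, drop marks or attach them to the wrong copy of a repeated sentence. Accepting partial overlaps absorbs most boundary errors, so I expect this to matter less. Freezing the rules prevents tuning to the test set, and bootstrapping captures variation between records, but neither restores phrases that were never highlighted.

Recall is affected less predictably. Valid phrases missed by both clinician and parser appear nowhere in the counts, and highlighted phrases may be more explicit, and easier to parse, than the rest.

I would therefore report 75% precision and 50% recall, with their intervals, explicitly as agreement with highlights made during case review. For finding criterion phrases, 75% is probably an underestimate, and true recall is not established. To estimate both, I would have clinicians judge the 200 unmatched detections, mixed blindly with matched ones, and exhaustively annotate a random subset of records without seeing the parser's output.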